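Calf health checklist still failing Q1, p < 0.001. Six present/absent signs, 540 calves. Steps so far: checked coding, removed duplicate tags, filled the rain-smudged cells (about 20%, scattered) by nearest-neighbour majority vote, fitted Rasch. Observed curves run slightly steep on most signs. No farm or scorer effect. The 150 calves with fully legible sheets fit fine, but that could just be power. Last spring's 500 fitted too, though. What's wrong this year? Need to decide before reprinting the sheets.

The nearest-neighbour fill is the likeliest cause. Majority voting makes each smudged cell agree with similar calves, removing the natural variation Rasch expects. Across 20% of cells, that can steepen most curves and fail Q1, even when the smudges fall completely at random.

1. Restore the smudged cells to missing and refit all 540 calves, using software that accepts gaps, such as eRm or TAM. Q1 can reject a little too often with gaps, so if it fails narrowly, or your routine needs complete rows, use a fit test bootstrapped with the same gaps. Good fit and normal slopes would largely settle it.

2. Blank 20% of last spring's cells at random, apply the same fill and rerun Q1, about 20 times. If data that fitted now mostly fail, the fill is enough to explain it. This also avoids the power problem with your 150 legible sheets.

3. If the unfilled data still misfit, check residual correlations for signs that travelled together this year, as cough and nasal discharge might in an outbreak, and combine any such pair. Also look for one flat sign making the rest look steep, and tighten its definition.

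Unless misfit survives the first step, reprint the same six signs, on waterproof paper for use with pencil. For calves with gaps, use Rasch estimates from the legible signs, since raw totals would make them look healthier than they are. If you must fill cells, draw each at random from its Rasch probability, and only for calves with at least four legible signs.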